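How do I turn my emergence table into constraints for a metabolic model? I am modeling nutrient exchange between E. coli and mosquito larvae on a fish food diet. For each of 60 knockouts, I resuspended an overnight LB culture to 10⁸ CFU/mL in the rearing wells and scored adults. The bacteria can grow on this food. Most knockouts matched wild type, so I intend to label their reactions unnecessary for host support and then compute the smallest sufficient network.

A network built from those labels could omit pathways that larvae depend on. At 10⁸ CFU/mL, substantial defects can vanish altogether, probably because the LB-grown inoculum itself feeds the larvae.

Repeat all 60 knockouts, including the apparently normal ones, from about 10³ CFU/mL, after confirming that wild type works reliably there. Nearly all biomass will then come from the diet you are modeling. Plate water and washed larvae, and flag reactions as candidates for host support when emergence falls despite normal counts. Leave failures with low counts unresolved. Use your existing table as the high-dose rescue comparison.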